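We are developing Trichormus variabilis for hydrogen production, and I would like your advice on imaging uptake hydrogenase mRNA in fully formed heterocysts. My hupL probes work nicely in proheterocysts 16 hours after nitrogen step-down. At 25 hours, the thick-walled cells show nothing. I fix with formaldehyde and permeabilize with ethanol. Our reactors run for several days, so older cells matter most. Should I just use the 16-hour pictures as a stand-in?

The usual choice is to settle for young cells once older ones stop labeling, but that assumes detection only worsens with age. Heterocysts can pass through a temporary unlabeled stage and give signal again at about two days. A newly sealed envelope that later grows leaky is the likely, though unproven, reason.

Try older material before accepting a substitute. Harvest at 16, 25, 36 and 48 hours, plus an exploratory point at 72. After fixation, hold every sample in 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and a final hour at room temperature.

Identify mature cells by their thick envelopes and weak pigment fluorescence before looking at hupL. This keeps you from writing off late labeled cells as newcomers. Judge them against unprobed heterocysts of equal stage, and record what share respond, because a minority may not speak for the reactor.

The schedule is borrowed from a single Anabaena strain. Verify it with a ribosomal RNA probe at each harvest, and assay extracted RNA before calling hupL switched off.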